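Can a healthy-looking culture be unfit for a measurement? Some Haemophilus strains, started with little heme and then deprived of it, multiply normally at first, yet already yield unreliable RNA. Their stores are probably running out. One reassuring sign does not show that earlier feeding has left the readout intact.

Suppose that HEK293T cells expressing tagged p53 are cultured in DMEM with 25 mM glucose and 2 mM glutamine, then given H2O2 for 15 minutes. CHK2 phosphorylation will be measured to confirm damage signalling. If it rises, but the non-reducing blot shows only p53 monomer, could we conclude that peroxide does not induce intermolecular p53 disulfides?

The control verifies one response, while a state inherited from culture may suppress another. CHK2 offers the same limited comfort as bacterial growth, and the DMEM matches the starter medium, although here the trouble is abundance. In high glucose, doses that activate damage signalling produce almost no p53 complexes, probably because the disulfides are promptly reduced. The conclusion would be false.

Repeat with cells grown and treated in 5.6 mM glucose, where peroxide gives about as much complex as diamide. Changing to buffer just for exposure does not work. Test overnight and several days of adaptation, retain a high-glucose comparison, and include untreated cells in both media. Use 200 µM diamide to check detection, and confirm that the bands collapse on reduction.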